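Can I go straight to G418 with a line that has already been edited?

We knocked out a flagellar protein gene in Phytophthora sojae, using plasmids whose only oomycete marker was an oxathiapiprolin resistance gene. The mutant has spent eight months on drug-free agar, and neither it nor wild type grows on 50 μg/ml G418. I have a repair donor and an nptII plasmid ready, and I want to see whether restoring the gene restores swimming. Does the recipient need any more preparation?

Best answer: No, you can go ahead with ordinary G418 selection.

An earlier transformation complicates G418 selection when it has left nptII in the recipient. That copy can lose activity during drug-free culture, and if it is only partly silent, many colonies grow without taking up new plasmid. Such lines must be shown to have lost both transcript and resistance. Your first round used only oxathiapiprolin resistance, so there is no resident nptII. The mutant is sensitive for the same reason as wild type, and neither extra passages nor RT-PCR for nptII would help.

Transform with the donor and the nptII plasmid, and select at 50 μg/ml. Include the usual no-plasmid protoplasts, plated with drug to check selection and without drug to check regeneration. Make sure the donor has synonymous changes in any original guide sites, since Cas9 and the guide may persist. Purify colonies through single zoospores and genotype them. Before scoring swimming, compare the restored gene's transcript with wild type at the stage when it is normally expressed.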